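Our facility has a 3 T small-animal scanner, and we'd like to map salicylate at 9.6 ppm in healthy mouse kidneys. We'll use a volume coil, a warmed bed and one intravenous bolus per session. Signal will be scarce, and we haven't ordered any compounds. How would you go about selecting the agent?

Whatever you select has to pass through a circulation before it is measured. Brightness in the bottle can then mislead, because an inactive form that the body rapidly converts may put more active material at the destination.

A phantom screen would favour sodium salicylate and discard aspirin, whose phenolic proton appears only after hydrolysis. You might thereby lose your best chance of a detectable signal.

At 11.7 T, aspirin DL-lysine produces faster-rising kidney contrast, roughly triple that of equimolar salicylate, perhaps through better delivery. Support for that ratio is limited, and contrast should be lower at 3 T, so test both in mice.

Prepare each freshly at 300 mM and give 100 µL, once you have confirmed that this high dose is tolerated. Record baselines, scan for 60–70 minutes, and choose whichever agent stands further above baseline fluctuations at 30–40 minutes.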